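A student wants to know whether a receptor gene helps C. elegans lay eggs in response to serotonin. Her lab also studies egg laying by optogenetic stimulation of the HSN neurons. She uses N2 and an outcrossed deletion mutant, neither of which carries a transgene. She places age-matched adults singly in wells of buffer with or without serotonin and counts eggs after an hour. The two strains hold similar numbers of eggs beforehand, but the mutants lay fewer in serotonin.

**Question 1. When can a strain's construction make an egg-laying comparison misleading?**

It can happen when animals are homozygous for the channelrhodopsin transgene *wzIs30*, which disrupts HSN development in some of them. If a mutant is more susceptible than its control, damaged neurons can pass for defective signaling. In that setting, you assay heterozygous progeny of transgenic males and inspect the HSNs in every genotype.

**Question 2. Does this student need those crosses?**

She does not. Her strains carry no transgene, so there is no transgene dose to lower and no damage from one to correct. She can pick animals directly from her ordinary self-fertilizing stocks.

**Question 3. How should she analyze and interpret her counts?**

She should subtract mean laying in buffer from mean laying in serotonin for each strain, then compare those increases, with confidence intervals, across independent days. A consistently smaller increase in the mutant supports a role for the gene in the response to applied serotonin. A second allele or a rescue would confirm that the deletion is responsible.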